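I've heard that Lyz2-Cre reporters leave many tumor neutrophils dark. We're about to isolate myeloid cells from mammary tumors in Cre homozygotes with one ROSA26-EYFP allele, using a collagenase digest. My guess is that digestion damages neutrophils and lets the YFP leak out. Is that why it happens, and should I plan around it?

Do plan around it, but the cause is unsettled. Cells might lose YFP during digestion or inside the tumor, or might never have recombined the reporter. A gentler digest is therefore no assured fix.

The shortfall itself is real in one mammary model. With your alleles plus stabilized β-catenin, around a fifth of tumor neutrophils are positive, proportionally fewer than in lung. Tumor monocytes and macrophages reach about half, whereas alveolar macrophages are almost uniformly labeled. Not every lab sees the same pattern, so start with a pilot.

Stain endpoint tumors from about three mice per genotype, and read YFP within live, marker-defined populations. Digest lungs the same way for an alveolar macrophage positive control. Set cutoffs for each population and tissue on a tumor-bearing mouse lacking Cre. If a floxed gene is involved, measure its recombination by quantitative PCR, since darkness won't tell you its state.

Unless the pilot shows good labeling, make your first neutrophil sort on CD11b and Ly6G, regardless of YFP.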